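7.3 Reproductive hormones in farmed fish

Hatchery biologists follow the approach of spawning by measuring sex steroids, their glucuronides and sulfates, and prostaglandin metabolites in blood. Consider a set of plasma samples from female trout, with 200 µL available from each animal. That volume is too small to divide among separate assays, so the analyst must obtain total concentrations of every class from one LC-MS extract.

Hormones attached to proteins can be discarded with the precipitate, and pretreatment with phosphoric acid may deepen the loss. Brief enzymatic digestion is preferable, probably because it frees them beforehand. After adding internal standards, incubate the plasma with proteinase K (0.4 mg/mL) and CaCl2 (5 mM) at 37 °C for 15 minutes. Precipitate with 100 µL of 0.1 M zinc sulfate and 200 µL of chilled methanol. Centrifuge, adjust the supernatant to 25% methanol with water, and extract on HLB. The gain in fish is uncertain, so verify it against enzyme-free aliquots.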